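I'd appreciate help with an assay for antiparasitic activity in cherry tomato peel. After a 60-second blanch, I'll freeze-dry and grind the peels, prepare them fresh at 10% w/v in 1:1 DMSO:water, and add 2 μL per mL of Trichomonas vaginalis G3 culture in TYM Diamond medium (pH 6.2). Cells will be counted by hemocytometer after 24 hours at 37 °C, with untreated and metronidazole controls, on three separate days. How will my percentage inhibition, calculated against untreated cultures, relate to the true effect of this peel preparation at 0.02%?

Your dilution works out: 2 μL of a 10% preparation per mL gives 0.02% peel, or about 200 μg/mL. It also adds 0.1% DMSO, which your untreated cultures lack, so any solvent effect would be credited to the peel. For that to matter, 0.1% DMSO would have to slow growth appreciably over 24 hours. Trichomonas generally tolerates this level well, and it is within the range routinely used in susceptibility assays. A matched vehicle tube would document that, but I would not expect it to shift your result beyond counting noise.

I also considered whether the peel could inhibit growth simply by acidifying the culture. Even if organic acids made up a generous tenth of its dry mass, you would be adding only roughly 0.1 to 0.3 mM. That should barely move the pH of a buffered, peptide-rich medium, and the organism is comfortable in mildly acidic conditions anyway.

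The remaining question is whether peel particles could confuse the counts. At this loading the debris should be sparse, and irregular plant fragments look quite different from motile, flagellated trophozoites. You would have to misidentify a substantial fraction of the objects in the chamber to distort the answer, which is unlikely when counting by eye. Mixing the stock just before dosing will keep the delivered amount consistent.

Your percentage inhibition should therefore be a fair estimate of the true effect of this preparation at 0.02%, with no important bias in either direction. It will describe the net reduction in parasite numbers after 24 hours, combining slowed growth and any killing. The blanching and drying are part of the preparation you are testing, so they introduce no error into that estimate, and you can run the assay as planned.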